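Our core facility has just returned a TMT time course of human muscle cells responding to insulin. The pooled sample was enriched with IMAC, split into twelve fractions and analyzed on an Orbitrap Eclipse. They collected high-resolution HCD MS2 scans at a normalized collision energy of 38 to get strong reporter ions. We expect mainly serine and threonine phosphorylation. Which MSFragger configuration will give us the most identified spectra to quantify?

The energy that releases your reporters also removes most phosphates, so treat phosphate purely as a labile mass offset. The customary variable modification looks for fragments that seldom survive.

Keep your TMT label settings, but clear variable phosphorylation. In labile mode, allow 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, with the larger offsets handling two and three phosphates. Switch on delta mass localization and neutral loss removal, enter −18.01056 as the fragment remainder, and supply no diagnostic or peptide remainder ions. Have mass shifts reported as variable modifications, then apply Percolator and a 1% false discovery rate. Finish with PTMProphet in lability mode, without its phosphoric acid loss.

You can expect up to about a third more matches than a conventional search would give. With TMT, the lead over a hybrid of offsets and variable phosphate is only a few percent. These estimates rest on limited evidence, so check them on a couple of fractions. Tally distinct phosphopeptides too, as those may rise by only a tenth.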